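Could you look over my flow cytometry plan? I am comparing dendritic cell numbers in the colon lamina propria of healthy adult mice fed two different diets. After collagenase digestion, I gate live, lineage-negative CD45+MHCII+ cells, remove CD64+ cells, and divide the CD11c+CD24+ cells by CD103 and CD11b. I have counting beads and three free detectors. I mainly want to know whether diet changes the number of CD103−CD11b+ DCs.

Give two of those detectors to CD14 and CD26. In colon, roughly 30% of your final gate is CD14+, and that portion mixes real DCs with atypical macrophages lacking CD64, F4/80, CD88 and CX3CR1. Your current gate counts those macrophages, while dumping CD14 would discard the DCs alongside them.

1. Use the third detector for CD88, and exclude cells positive for Ly6C, CD64 or CD88.
2. Gate CD11c+CD24+ and then CD103−CD11b+ cells as planned.
3. Plot CD14 against CD26. Set boundaries with staining controls, taking CD103+ DCs as the CD14−CD26+ reference and conventional macrophages as the CD14+CD26− reference.
4. Count both CD14−CD26+ and CD14+CD26+ cells as DCs. Report CD14+CD26− cells separately as atypical macrophages.
5. Multiply each mouse's parent count by its own fraction in the two DC gates. Do not subtract a fixed 30%.

Take the same colon region from both groups, since these subsets vary along its length. The scheme rests on one laboratory's steady-state work, so check that sorted CD26+ cells look dendritic and ingest little zymosan.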